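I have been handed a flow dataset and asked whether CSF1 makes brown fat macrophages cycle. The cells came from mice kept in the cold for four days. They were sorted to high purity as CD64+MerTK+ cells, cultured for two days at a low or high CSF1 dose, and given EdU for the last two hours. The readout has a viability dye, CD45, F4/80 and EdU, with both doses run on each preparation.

Could anything besides macrophages be supplying the EdU signal? In a whole digest of cold brown fat I would worry, because monocyte-derived dendritic cells share F4/80 and may account for most of the cycling. These cells, though, were sorted on CD64 and MerTK before plating, so their identity is already settled.

I will gate live CD45+F4/80+ singlets, measure the EdU+ fraction and compare doses, paired by preparation. If labelling rises at the higher dose, I can report that CSF1 increases macrophage cycling in culture.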